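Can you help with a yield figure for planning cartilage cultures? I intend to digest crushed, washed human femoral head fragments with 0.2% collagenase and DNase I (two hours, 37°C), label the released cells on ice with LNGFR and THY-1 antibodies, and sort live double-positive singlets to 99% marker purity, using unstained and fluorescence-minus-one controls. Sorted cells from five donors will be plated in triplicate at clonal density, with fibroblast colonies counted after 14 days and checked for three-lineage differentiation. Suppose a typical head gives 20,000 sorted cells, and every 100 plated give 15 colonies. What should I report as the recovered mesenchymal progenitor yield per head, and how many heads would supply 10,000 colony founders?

From the progenitor's side, the day involves two hours in warm collagenase, a wait on ice, a trip through the sorter and then a sparse dish. Some cells will stay in the bone, lose surface antigen or be too stressed to attach. That would matter if you were estimating how many lived in the original head. For recovered yield, though, those losses are already in your numbers, because you count cells after sorting and colonies after plating.

The other question is whether a cell carrying both markers actually behaves as a progenitor. The 99% purity describes staining, while only 15 in 100 settle and divide into a colony. So the colony count is the right basis, and it needs no further purity correction. At clonal density, merged colonies should be too uncommon to shift it much.

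I'd report about 3,000 recovered colony-forming progenitors (CFU-F) per head, from 20,000 sorted cells at 15% efficiency, along with the range across your five donors. Call them tripotent only in the proportion that your differentiation assays support. For 10,000 founders you need about 67,000 sorted cells, or 3.3 heads, so plan on four, which should supply about 12,000. A fifth would cover a poor donor.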